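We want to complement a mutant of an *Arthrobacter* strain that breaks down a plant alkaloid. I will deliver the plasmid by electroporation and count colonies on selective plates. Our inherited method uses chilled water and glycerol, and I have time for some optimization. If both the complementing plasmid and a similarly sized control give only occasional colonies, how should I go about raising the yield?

Poor results with both plasmids would make the cell preparation worth testing, and I would begin with wash temperature. Chilling feels like good technique, yet fresh *Nocardia cholesterolicum* NRRL 5767 gives very few transformants when prepared ice-cold and many more when washed at room temperature. That finding concerns one strain and doesn't rest on a side-by-side experiment, so your *Arthrobacter* needs its own comparison.

1. Grow a single culture as usual, mix it well and divide it into equal halves. This keeps medium and growth stage from deciding the outcome.
2. Wash one half with chilled solutions and the other with the same solutions at room temperature. Match the number of washes, their volumes, and the speed and length of the spins.
3. Resuspend both pellets in the same volume. Don't equalize them by optical density, which clumps distort.
4. Give both suspensions the same final time on ice.
5. Add equal amounts of one plasmid preparation, and use identical cuvettes and pulse settings. Pulse an aliquot of each without DNA to reveal background growth.
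6. Recover for the same time in the same medium, and spread equal volumes on one batch of selective plates.
7. Count the colonies and test several from each treatment by PCR.
8. Repeat from independent cultures, because a small lead on one day can be chance.

Run the comparison even if the cold cells look perfectly smooth. The *Nocardia* cells tend to clump less at room temperature, but it has never been shown that clumps cause the low yield. Your experiment can establish whether temperature matters, without explaining why.

Should both treatments stay poor, check DNA quality, harvest stage, pulse and selection, since another limitation could be hiding a temperature effect. Adopt room-temperature washes if they give more confirmed transformants culture after culture, and otherwise retain the chilled ones.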